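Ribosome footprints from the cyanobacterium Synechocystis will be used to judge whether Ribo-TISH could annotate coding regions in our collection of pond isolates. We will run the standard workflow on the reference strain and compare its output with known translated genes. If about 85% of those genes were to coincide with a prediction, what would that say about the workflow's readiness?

Most analysts would first count any overlap or shared stop, but short in-frame fragments satisfy both, so 85% would not establish readiness. Default Ribo-TISH, keeping each start's best call, often yields nested fragments in E. coli and several other bacteria. In Synechocystis, this is a risk to check.

We will compare sensitivity when the gene and one same-strand prediction must cover 1%, 70% and 90% of each other, inspecting genes that pass only at 1% for truncation. Readiness will be judged at 70%.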